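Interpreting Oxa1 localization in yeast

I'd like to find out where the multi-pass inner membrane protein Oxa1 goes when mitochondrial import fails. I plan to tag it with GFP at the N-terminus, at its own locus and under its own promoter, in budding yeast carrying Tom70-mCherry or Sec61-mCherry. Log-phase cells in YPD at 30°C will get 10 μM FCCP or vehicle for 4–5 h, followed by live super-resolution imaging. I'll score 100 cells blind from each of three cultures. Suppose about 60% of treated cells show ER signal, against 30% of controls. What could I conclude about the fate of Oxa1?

You could conclude that FCCP increases ER localization of this fusion, but not that native Oxa1 goes to the ER when import fails.

The trouble is the position of the tag. Oxa1 is directed to mitochondria by a cleavable N-terminal presequence. Placing GFP ahead of it is likely to impair import even without the drug, leaving a hydrophobic, multi-pass protein available to ER targeting machinery. ER signal in 30% of control cells fits that explanation. Any fusion that did undergo presequence cleavage would lose its GFP, so fluorescence would no longer follow mature Oxa1.

Having the same tag in both groups does not rescue the comparison, because the rise to 60% could reflect altered turnover or distribution of an already mistargeted protein. If this is the only copy of OXA1, the cells may also have defective respiration, which growth on glucose can conceal.

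Move GFP to the C-terminus, confirm mitochondrial localization in untreated cells and growth on glycerol, and repeat. ER signal appearing after FCCP would then support rerouting of unimported Oxa1.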